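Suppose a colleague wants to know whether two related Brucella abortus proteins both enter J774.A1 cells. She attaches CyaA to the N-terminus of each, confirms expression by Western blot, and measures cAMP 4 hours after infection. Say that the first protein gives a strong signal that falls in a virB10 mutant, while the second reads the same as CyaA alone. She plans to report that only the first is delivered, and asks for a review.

The conclusion about the first protein is sound, but the result for the second is inconclusive. Relatives can need the reporter at different ends. BtpA and BtpB both have a TIR domain, yet BtpA gives an efficient delivery signal only with CyaA at its C-terminus, a placement that reduces the signal from BtpB. A band on a blot does not show that the chosen orientation can report delivery.

She should build the second protein with C-terminal CyaA in the same backbone, put it into wild type and the virB10 mutant, and confirm expression. She should then assay both orientations alongside uninfected cells, CyaA alone and a known substrate. If either rises above background and clearly falls in the mutant, the data support secretion-dependent delivery.

If both stay at background while the controls work, she should examine the fusions by blot and measure calmodulin-stimulated cyclase activity in bacterial lysate. Defective fusions need repair and retesting, while intact, active ones justify "translocation not detected at 4 hours." She should keep the first result and clone the missing fusion before comparing the proteins.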